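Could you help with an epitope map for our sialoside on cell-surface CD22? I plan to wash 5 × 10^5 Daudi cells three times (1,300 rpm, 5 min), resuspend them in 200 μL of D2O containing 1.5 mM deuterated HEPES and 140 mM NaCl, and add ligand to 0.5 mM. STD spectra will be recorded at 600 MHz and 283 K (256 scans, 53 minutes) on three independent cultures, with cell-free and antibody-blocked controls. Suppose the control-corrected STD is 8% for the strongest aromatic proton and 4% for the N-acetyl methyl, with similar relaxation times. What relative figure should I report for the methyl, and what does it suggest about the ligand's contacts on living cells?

An epitope map normalises each STD to the strongest, giving 4/8 for the methyl. Similar relaxation times remove the main bias in that comparison.

One concern is whether the cells survive in minimal heavy-water buffer. The saline is nearly isotonic, and the cells occupy roughly 0.5 μL of the 200 μL. At 283 K, their oxygen use is roughly a few nanomoles per hour, against tens of nanomoles dissolved, and acid production without glucose should be small beside 300 nmol of HEPES. Heavy-water toxicity and starvation generally take many hours to kill. Changing the map would require substantial death and a different binding pose on the dead cells, which is unlikely within 53 minutes. A trypan blue count afterwards can document viability.

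The other consideration is turnover. Roughly 10^5 CD22 molecules per cell gives 0.4 nM receptor, a millionfold below the ligand, so ligand depletion is negligible. However, 8% would require around 10^5 binding events per site within the relaxation time, which is surprisingly high for CD22 alone. The assignment to CD22 therefore rests on the antibody-blocked subtraction, and those tubes need matching cell numbers and settling times. The ratio itself does not depend on receptor number.

Taking the corrected values as given, the methyl should be reported as 50%, with the aromatic proton at 100%. This suggests that the aromatic group makes the closest contact with CD22 on the living cells, while the N-acetyl group makes a real but less intimate contact. It does not imply half the binding energy or twice the distance.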